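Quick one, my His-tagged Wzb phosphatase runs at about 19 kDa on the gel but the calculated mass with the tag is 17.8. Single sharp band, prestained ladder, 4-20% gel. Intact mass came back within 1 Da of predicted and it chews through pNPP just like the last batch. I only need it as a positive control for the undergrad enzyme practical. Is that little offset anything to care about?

No, that's nothing to care about. An intact mass within 1 Da confirms you have the right protein, and the sharp band and normal activity say it's a good prep. A gap of 1.2 kDa is ordinary for SDS-PAGE, since prestained markers are approximate and His tags often slow small proteins a little.

Freeze it in single-use aliquots, and keep about 1 mM fresh DTT in the buffer because the catalytic cysteine oxidises easily. Before the practical, try a thawed aliquot under class conditions to pick a dilution that gives a clear yellow in the time the students have.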